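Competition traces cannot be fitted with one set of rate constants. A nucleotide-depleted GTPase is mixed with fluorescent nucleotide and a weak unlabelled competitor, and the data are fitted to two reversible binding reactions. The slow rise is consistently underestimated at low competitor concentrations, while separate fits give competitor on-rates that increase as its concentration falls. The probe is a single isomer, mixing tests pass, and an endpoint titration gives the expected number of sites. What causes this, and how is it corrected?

The likeliest cause is a slow phase from the protein preparation itself. Part of an empty GTPase may be in a non-binding state that converts slowly to the competent form. A weak carried-over ligand could also delay binding, although GMP and guanosine usually exchange too fast to add a phase. The fit attributes the extra slow rise to the added competitor, inflating its on-rate most when little is added. An endpoint titration misses it because every site eventually binds probe.

Mix protein with probe and no competitor, recording for as long as your longest competition trace. Fit to one-step binding by numerical integration, since equimolar binding naturally has a hyperbolic tail, and look for a slow rise beyond that.

If it is there, check for carried-over ligand by HPLC of a deproteinised sample. Remove any by further cold gel filtration and use the protein promptly. If the empty protein is too unstable, include the measured contaminant as a third binding reaction, equilibrated with protein before mixing.

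If the protein is clean, add a reversible step between non-binding and competent protein, starting at equilibrium. This state is inferred from fitting, so fit its fraction for each preparation. If the misfit remains, check the probe for unlabelled nucleotide and repurify it if necessary, or try fresh protein.

Refit all traces globally by numerical integration, including the competitor-free control and fixing the probe off-rate from an independent measurement. One parameter set should fit them all. If the competitor equilibrates much faster than the probe binds, only its Kd is determined, so report that alone.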